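How can an effective antibiotic leave bacteria untouched? I've been reading about catheter pieces implanted under rodent skin. Nothing flows through them, and host cells clog the bore, probably denying the drug entry. Pieces slit lengthwise can respond where whole ones don't. What I take from this is that apparent resistance may only mean that an agent never arrived.

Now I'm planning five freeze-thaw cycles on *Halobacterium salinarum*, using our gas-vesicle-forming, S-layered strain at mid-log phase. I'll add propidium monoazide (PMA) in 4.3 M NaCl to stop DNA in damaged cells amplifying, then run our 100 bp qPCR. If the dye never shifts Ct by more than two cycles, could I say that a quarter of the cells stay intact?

Cold will reach every cell, but the dye has an outer layer to pass. So PMA is my antibiotic, DNA my bacteria, and the protein S-layer probably my clogged tube. The difference is that my cells could really be dead, with only the detection failing. Salt and short amplicons also reduce suppression, so I could be crediting dead cells with freeze tolerance.

I need to open the coat while sparing the membrane. These cells tolerate 2 M NaCl with 25 mM KCl if given 15% sucrose, and I mustn't go lower in salt. I'll add 5 mM EDTA, wait 10 minutes, and look for spheres in the live control before adding 50 µM PMA.

I'll also switch to about 580 bp. The two changes together give killed cells over 10 cycles, against roughly 6 without EDTA and 3 with my present target. Live controls should stay near zero. Since thawed survivors may be fragile, I'll cross-check with colony counts from aliquots taken before EDTA.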